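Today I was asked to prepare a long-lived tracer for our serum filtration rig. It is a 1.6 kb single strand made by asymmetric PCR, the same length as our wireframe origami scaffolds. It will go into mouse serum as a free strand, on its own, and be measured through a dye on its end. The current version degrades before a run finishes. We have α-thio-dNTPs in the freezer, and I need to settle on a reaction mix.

Most people would first raise the thio share as far as PCR yield allows. Is there any reason not to? With a wireframe scaffold I would stop at 15–20%, because heavier substitution spoils folding well before synthesis fails, and misfolded particles are easily digested. But this tracer is used as a free strand. It has no staples to bind and no shape to reach, so that ceiling does not apply. I will increase the share, keep the highest that gives enough full-length product, and confirm on a gel that it survives a run.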